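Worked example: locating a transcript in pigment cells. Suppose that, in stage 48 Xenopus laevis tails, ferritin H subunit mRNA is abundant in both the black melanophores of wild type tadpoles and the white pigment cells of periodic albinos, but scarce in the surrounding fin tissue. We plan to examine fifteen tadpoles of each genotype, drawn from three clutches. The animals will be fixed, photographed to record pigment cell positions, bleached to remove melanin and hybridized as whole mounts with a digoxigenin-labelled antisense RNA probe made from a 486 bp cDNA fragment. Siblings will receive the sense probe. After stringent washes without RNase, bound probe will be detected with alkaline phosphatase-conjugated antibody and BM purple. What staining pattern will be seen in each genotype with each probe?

The transcript is first crosslinked in place by fixation, and it then has to survive bleaching. Peroxide can nick RNA, and metals bound to melanin could concentrate that damage in melanophores, making the wild type look falsely negative. However, bleaching fixed embryos is a routine part of whole-mount hybridization, and a 486-base probe can still bind partly fragmented, crosslinked RNA. Most of an abundant message would have to be destroyed to erase the contrast with the fin. Some weakening is plausible, but that much loss is unlikely with a standard bleach. Treat both genotypes identically, and avoid reading small intensity differences as differences in expression.

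Next, the probe and antibody must reach the cells and wash out where they have no target. Stage 48 skin needs normal permeabilization, but the tail is thin and its pigment cells are accessible. Omitting RNase could leave a little background, although stringent washes normally remove weakly bound probe of this length. Any trapping in the notochord or along cut edges should also appear with the sense probe and would not follow the pigment cell map.

Finally, the phosphatase deposits an insoluble purple product where the probe remains. Bleaching removes the melanin that would hide it. The white cells' reflecting platelets, if they survive processing, scatter light and could look dark in transmission, but they do not generate purple product, so colour under reflected light will distinguish them.

With the antisense probe, you should see blue-purple cells in both genotypes, matching the photographed positions of melanophores in wild type tails and white pigment cells in albino tails, against pale or faintly stained fin. With the sense probe, both genotypes should show no pigment cell staining and at most a faint background. Other tissues that express ferritin H may also stain with antisense, so your photographs will be what identifies the pigment cells.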